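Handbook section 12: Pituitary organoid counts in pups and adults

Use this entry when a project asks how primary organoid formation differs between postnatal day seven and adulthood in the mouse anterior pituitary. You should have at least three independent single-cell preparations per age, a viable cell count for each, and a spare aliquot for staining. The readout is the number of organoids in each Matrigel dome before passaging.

Most people would first put both ages in our complete adult medium. It suppresses neonatal outgrowth and can conceal a difference of tens of times.

1. Prepare reduced medium by adding RSPO1, EGF, SB202190 and cholera toxin, at standard doses, to supplemented serum-free DMEM/F12. Neonatal cells need all four.
2. Withhold FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide, because together they hinder pup cultures.
3. Plate each preparation in both media at 10,000 cells per dome, feeding and counting together. Pairing separates medium effects from preparation differences.
4. Compare ages chiefly in reduced medium. Test the age-by-medium interaction, allowing for pairing, to learn whether the gap depends on the recipe.
5. Verify that reduction boosts pups and spares adults, because adult losses exaggerate the ratio and the recipe has little independent validation. Otherwise, omit factors singly and retest the necessary ones together.
6. Report yield per cell and per SOX2-positive cell seeded, since pups start with severalfold more stem cells per dome.
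7. Confirm that organoids are SOX2-positive and hormone-negative to establish their identity.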